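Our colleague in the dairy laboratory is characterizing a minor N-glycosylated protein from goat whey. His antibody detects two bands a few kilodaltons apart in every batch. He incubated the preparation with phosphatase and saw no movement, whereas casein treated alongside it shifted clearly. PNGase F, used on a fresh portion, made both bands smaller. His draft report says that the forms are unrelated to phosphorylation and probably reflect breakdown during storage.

The draft goes beyond the data. For now, it should say that phosphatase left the glycosylated protein's mobility unchanged and that phosphorylation is unresolved. Casein is loosely folded and lacks N-glycans, so its response cannot show whether this protein's phosphate is accessible or whether its sugars mask a shift.

The missing reaction uses both enzymes, which can unite bands that neither unites alone. He should unfold the preparation in SDS, add excess nonionic detergent, remove the N-glycans, and then supply phosphatase and its cofactors. Mock and single-enzyme portions need the same handling. All require protease inhibitors and buffers free of phosphatase inhibitors.

He should then judge the combined digest against PNGase F alone. One band carrying about the signal of two would suggest phosphorylation, especially if inhibiting the phosphatase preserves the pair. Two bands after complete digestion would strengthen the case for breakdown without excluding O-glycans or resistant phosphate.

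Support for this precaution is narrow and comes from overexpressed protein, so he must let his own lanes show whether it applies to whey.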